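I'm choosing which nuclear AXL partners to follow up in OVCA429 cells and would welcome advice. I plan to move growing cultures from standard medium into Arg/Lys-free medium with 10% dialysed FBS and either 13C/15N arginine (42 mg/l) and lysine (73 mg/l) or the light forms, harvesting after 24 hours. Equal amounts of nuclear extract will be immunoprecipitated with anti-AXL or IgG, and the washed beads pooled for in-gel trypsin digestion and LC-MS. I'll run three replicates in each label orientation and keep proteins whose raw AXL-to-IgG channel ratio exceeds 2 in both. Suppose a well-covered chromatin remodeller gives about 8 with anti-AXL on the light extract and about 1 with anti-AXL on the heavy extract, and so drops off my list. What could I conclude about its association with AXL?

Let's set labelling time against protein replacement. In 24 hours we get roughly one doubling plus some turnover, so perhaps 50–65% of a stable protein becomes heavy. Near-complete labelling takes five or six doublings.

Suppose we have 60% labelling, and anti-AXL recovers 4.5 units of remodeller for every unit on IgG. With anti-AXL on light extract, the light channel gets 4.5 plus 0.4 from the IgG sample, against 0.6 heavy, giving about 8. After swapping, we get 2.7 heavy against 1.8 plus 1 light, giving about 1. Both your numbers follow from one real enrichment.

At that labelling, even a perfectly specific partner cannot exceed 60/40, or 1.5, in the heavy orientation, so it must fail your cutoff. Could this just be background? A nonspecific binder would give roughly 2.3 and 0.4, well below your pair.

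So we cannot count this as evidence against association. The remodeller is probably enriched about four- to fivefold with anti-AXL and deserves follow-up, though that does not establish direct binding. Measure its heavy fraction in unmixed heavy extract to correct existing ratios. Better, label for at least five or six doublings, confirm over 95% incorporation, and validate by reciprocal immunoprecipitation with an AXL-depleted control.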